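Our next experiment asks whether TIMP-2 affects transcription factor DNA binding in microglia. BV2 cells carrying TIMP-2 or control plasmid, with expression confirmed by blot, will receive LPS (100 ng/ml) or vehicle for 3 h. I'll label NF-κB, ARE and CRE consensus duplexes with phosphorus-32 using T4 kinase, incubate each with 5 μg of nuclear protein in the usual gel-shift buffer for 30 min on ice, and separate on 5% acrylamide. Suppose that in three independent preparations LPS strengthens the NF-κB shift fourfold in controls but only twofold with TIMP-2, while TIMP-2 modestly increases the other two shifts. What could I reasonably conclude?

Let's follow what touches the cells and then the extract. Plasmid DNA, transfection reagent and any accompanying endotoxin can stimulate BV2 cells and alter their later response to LPS. Both groups get that handling, though. To halve the induction, we would need a substantial difference between the plasmid preparations, which is unlikely with matched, low-endotoxin DNA. Our vehicle lanes also show whether the smaller fold change comes from a raised baseline or a weaker stimulated band.

Next come detergent, extraction salt and the wait on ice, which can leak or inactivate nuclear proteins. Could the TIMP-2 extracts simply be poorer? We would need to lose about half the activity specifically in the LPS-treated samples, three times over, since a uniform loss cancels in the ratio. We load equal protein, and ARE and CRE binding rise in those same extracts, so general damage is a poor explanation.

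Then we have the probes, buffer and gel. The kinase adds an ordinary terminal phosphate, so the radioactive label does not obstruct binding. The usual reducing agent can erase oxidative regulation, and carrier DNA, salt and electrophoresis all influence which complexes survive, but they do so under the same conditions in every lane. TIMP-2 is a secreted metalloproteinase inhibitor, and we have no good reason to expect carryover to disturb binding in the tube. Nothing here is likely to manufacture a selective twofold difference.

So, with comparable vehicle baselines, we can reasonably conclude that TIMP-2 overexpression blunts LPS-induced nuclear NF-κB binding activity in BV2 cells at 3 h, from fourfold to twofold, while modestly increasing ARE and CRE binding. That fits an anti-inflammatory shift. Cold competition and supershifts would establish specificity and identify proteins such as p65, Nrf2 and CREB, while claims about transcription or direct action of TIMP-2 on those factors would need separate experiments.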